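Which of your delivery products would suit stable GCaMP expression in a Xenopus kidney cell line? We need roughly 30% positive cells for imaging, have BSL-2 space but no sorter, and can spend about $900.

I don't sell products, but I'd suggest a piggyBac or Tol2 GCaMP plasmid with an antibiotic resistance marker, plus the matching transposase plasmid. Selection should get you past 30% without a sorter, even if initial delivery is poor.

1. Choose GCaMP6s for sensitivity or GCaMP6f for faster signals, under CMV or Xenopus EF1α. Allow roughly $200 to $500 for plasmids from Addgene or a custom supplier, and $300 for reagent and antibiotic, subject to quotes.
2. Transfect at about 70% confluence with a lipid reagent such as Lipofectamine 3000, using 2.5 µg DNA per well of a six-well plate at 3:1 transposon to transposase. Keep the usual amphibian medium and temperature, and include a GFP well because resting GCaMP is dim.
3. Start selection after three or four days, at a dose set by a kill curve, and allow two to three weeks to establish a pool.
4. Count responding cells in a spare well after adding about 5 µM ionomycin in calcium-containing saline, then freeze stocks.

If lipid delivery is negligible, as it can be in A6 cells, electroporate the same plasmids. Ready-made VSV-G lentivirus is an option in your BSL-2 space, but its performance in frog cells is less predictable, so test a small GFP aliquot before committing the budget.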